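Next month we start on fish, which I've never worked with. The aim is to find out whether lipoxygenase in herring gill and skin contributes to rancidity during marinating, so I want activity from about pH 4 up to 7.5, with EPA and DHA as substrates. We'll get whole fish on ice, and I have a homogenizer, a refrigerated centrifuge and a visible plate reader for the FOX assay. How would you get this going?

I would establish activity at pH 7 first, with controls for hemoglobin, which also oxidizes lipids, especially in acid.

- Rinse very fresh gills and skin free of blood. Homogenize separately in four volumes of cold 50 mM MOPS, spin at 15,000 × g for 20 minutes, and assay that day.
- Try several dilutions with 100 µM EPA or DHA at 20 °C, sampling over 10 minutes.
- Cover the range with overlapping 25 mM acetate, MES and MOPS. Avoid phosphate and EDTA, which bind iron. Run standards in every buffer at every pH, since both can change FOX color yield and create a false optimum.
- Calibrate with EPA and DHA hydroperoxides, or measure correction factors, since cumene standards can underestimate them by up to half.
- Include substrate-only, extract-only, heated and matched hemoglobin controls, plus hydroperoxide spikes to check recovery.

Inhibition by esculetin is supportive, but outsourced chiral LC is stronger evidence. Finally, repeat at marinade salt concentration and temperature, with matching standards.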